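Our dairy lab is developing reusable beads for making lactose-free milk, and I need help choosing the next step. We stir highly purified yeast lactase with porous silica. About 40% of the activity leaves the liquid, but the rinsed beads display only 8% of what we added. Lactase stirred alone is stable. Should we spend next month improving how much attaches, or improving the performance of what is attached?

Establish how much protein attaches before you choose. Your readings imply 40% yield and 20% effectiveness, but stirring with beads may also inactivate free lactase, even though stirring alone is harmless. If only half the missing activity represented binding, you would really have 20% yield and 40% effectiveness, which could reverse your priorities. Evidence for errors that large comes from few systems, so test yours as follows.

1. Run replicate loadings, measuring total milligrams and units in the feed and in the combined supernatant and rinses. Zero the protein assay on buffer stirred with silica.
2. Inspect for precipitate, because it would count as attached protein.
3. Compare units per milligram before and after. Binding leaves this ratio unchanged, so a decline beyond replicate scatter signals damage to dissolved lactase.
4. Take yield as the fraction of feed protein removed.
5. Multiply the milligrams removed by the feed's units per milligram. Divide total bead activity, assayed under identical conditions, by this product to get effectiveness.

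If free lactase is being damaged, try slower stirring, and also compare activity per gram of beads before adopting it.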